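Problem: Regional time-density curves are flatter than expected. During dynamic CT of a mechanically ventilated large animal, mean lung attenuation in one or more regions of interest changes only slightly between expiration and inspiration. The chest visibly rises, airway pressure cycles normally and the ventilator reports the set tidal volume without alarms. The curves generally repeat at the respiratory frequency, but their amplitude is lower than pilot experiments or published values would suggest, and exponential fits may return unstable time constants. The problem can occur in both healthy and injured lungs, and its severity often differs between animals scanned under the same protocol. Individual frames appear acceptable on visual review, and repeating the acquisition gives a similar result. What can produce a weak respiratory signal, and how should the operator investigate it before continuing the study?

One likely cause is a region of interest that samples different tissue as the lung moves, particularly near the diaphragm. Others are temporal averaging, low delivered volume and poor regional ventilation. To separate them, scan the whole lung during inspiratory and expiratory holds while measuring volume at the endotracheal tube.

If anatomically matched regions change normally but fixed regions do not, motion is responsible. Use registration to follow the tissue or try a more cranial slice, segment each frame, and exclude large vessels and chest wall. In pigs, lung just above the diaphragm can get denser towards the hila, so inspiration brings denser tissue into the plane. This may hide roughly 5 to 15 HU of the fall, so a larger shortfall probably has another cause too. The gradient isn't always present, so check three adjacent cine slices.

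If the same fixed region changes well between holds but weakly during cine, suspect temporal blur. Use the fastest rotation with half-scan reconstruction, aiming for a window below a tenth of the cycle. A trial at 6 to 10 breaths per minute should restore the amplitude, although slowly filling lung also improves.

If the change is small everywhere, compare measured volume with the setting and with body weight. Correct cuff leaks and compensate for circuit compliance. Also check for high or intrinsic PEEP, because well-inflated lung changes less in density for the same breath.

If only some regions stay flat, look for bronchial intubation, secretions or collapse, then reposition the tube, suction or recruit as the protocol allows. Remember that pigs have a tracheal bronchus that is easily bypassed.

Persistent flatness may be real physiology. Report amplitudes for those regions, and fit time constants only where the swing clearly exceeds noise.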